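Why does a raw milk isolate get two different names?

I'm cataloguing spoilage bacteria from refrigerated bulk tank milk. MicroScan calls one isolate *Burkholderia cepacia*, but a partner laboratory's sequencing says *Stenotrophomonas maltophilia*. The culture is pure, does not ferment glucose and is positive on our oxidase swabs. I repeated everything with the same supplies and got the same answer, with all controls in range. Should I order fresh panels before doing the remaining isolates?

Try another manufacturer's oxidase test first. Some products read *S. maltophilia* as positive when others do not, and that single entry can steer the software to a different non-fermenter. Your repeat used the same swabs, so it could not uncover their bias.

To learn which product to trust, run both on your usual *Pseudomonas aeruginosa* and *Escherichia coli* controls and on several independently confirmed *S. maltophilia*, ideally at least ten. Ordinary controls say little about borderline species. Use one overnight blood agar culture per strain and time each test as its insert directs. Favor the product that gives negatives for *S. maltophilia* and still detects *P. aeruginosa*.

Then retest the milk isolate. If the favored product reads negative, change only the oxidase entry and recalculate the biotype. Getting *S. maltophilia* at 85% probability or above implicates the oxidase step. Never enter a negative just to match the sequence. If both products read positive, keep that result, because such strains exist.

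This rests on sparse evidence, so tally disagreements as you confirm positives among your remaining isolates.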